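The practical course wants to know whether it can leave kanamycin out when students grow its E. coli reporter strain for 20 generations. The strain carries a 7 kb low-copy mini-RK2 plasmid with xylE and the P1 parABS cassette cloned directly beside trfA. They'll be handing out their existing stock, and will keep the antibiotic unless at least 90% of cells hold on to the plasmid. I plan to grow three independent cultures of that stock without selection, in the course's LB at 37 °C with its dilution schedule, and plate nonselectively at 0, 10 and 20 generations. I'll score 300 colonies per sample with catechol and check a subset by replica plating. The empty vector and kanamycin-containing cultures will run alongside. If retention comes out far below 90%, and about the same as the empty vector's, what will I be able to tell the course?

A low result would answer the course's question more firmly than it would explain the plasmid's behaviour, because you are testing the very stock they will hand out, under their own conditions.

The main way to get falsely low retention would be for cells to keep the plasmid but lose xylE activity. Those colonies would stay white with catechol yet grow on kanamycin, so your replica plates would expose them, and the selected cultures would probably show them too. Kanamycin carried over in the inoculum, or yellow product spreading to neighbouring colonies, would make retention look better, so neither could explain a failure. A stock that already contained many plasmid-free cells would show up at generation zero. With 300 colonies, sampling uncertainty is at most about six percentage points per sample, too little to explain a large shortfall in three cultures.

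The resemblance to the empty vector is harder to interpret. P1 ParB loads at parS and can spread into neighbouring DNA and silence it. With trfA next door, it could reduce replication enough to cancel the benefit of partitioning. That cost could also have favoured variants with a damaged cassette while the stock was being propagated, and these could still be yellow and resistant. Alternatively, plasmid copies could recombine into multimers, leaving fewer units to share between daughters. Your counts would not distinguish these possibilities, so you could not conclude that the cassette is inactive or that parABS cannot stabilise this backbone. However, the students would inherit any of these problems with the stock, so none changes the advice.

Go ahead as planned. If you get that result, you can tell the course with high confidence that their existing stock does not meet the 90% requirement over 20 generations without selection, and that they should keep the kanamycin.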